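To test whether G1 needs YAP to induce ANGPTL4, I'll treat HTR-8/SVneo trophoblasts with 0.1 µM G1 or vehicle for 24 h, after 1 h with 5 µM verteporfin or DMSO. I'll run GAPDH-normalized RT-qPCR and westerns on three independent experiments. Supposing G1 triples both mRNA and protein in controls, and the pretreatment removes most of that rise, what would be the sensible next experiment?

Losing both the mRNA and protein response would fit YAP-dependent transcription, especially as ANGPTL4 is a known YAP/TEAD target. The main uncertainty is verteporfin's specificity. It is a photosensitizer that can cross-link proteins under room light, and micromolar doses can cause proteotoxic stress independently of YAP. At 5 µM for about a day, that could plausibly blunt an induction. However, general toxicity would have to be substantial to erase most of a threefold rise, and should show as cell loss, lower RNA yield or later GAPDH Cq values. If the verteporfin-only wells look healthy, that explanation is unlikely, although subtler off-target effects remain possible.

A second consideration is that verteporfin can also interfere with TAZ, which shares TEAD partners with YAP. That would change which protein you credit, while leaving the pathway interpretation largely intact.

I would take the result as good provisional support for YAP involvement and next repeat the G1 treatment after YAP knockdown. Use two independent siRNAs and a non-targeting control, confirm depletion at about 48 hours, then give 0.1 µM G1 or vehicle for 24 hours. Measure ANGPTL4 mRNA and protein, with CTGF or CYR61 to confirm reduced YAP activity, and compare the fold induction within each siRNA condition. I would expect the threefold rise to shrink markedly, and restoring it with siRNA-resistant YAP would establish the requirement. If induction survives good knockdown, deplete YAP and TAZ together before attributing the verteporfin result to an off-target effect.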